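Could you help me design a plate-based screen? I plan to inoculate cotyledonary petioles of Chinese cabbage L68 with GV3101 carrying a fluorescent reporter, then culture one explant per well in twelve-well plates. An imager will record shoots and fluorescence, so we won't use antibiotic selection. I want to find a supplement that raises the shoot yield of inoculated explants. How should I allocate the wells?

Start the treatments before anything reaches the wells. Germinate seed for 4–5 days on 50 µM tenoxicam or solvent alone, omit both afterwards, and spread the two groups across every plate. Expect about 40% more shoots with tenoxicam, a partial recovery. That dose gives no gain during co-cultivation or shoot induction, so dosing only the wells would miss it. Tune NAA on inoculated explants too. After 25–30 days of induction, count total and transgenic shoots by well, and adopt tenoxicam if it yields more independent transgenic shoots than solvent.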